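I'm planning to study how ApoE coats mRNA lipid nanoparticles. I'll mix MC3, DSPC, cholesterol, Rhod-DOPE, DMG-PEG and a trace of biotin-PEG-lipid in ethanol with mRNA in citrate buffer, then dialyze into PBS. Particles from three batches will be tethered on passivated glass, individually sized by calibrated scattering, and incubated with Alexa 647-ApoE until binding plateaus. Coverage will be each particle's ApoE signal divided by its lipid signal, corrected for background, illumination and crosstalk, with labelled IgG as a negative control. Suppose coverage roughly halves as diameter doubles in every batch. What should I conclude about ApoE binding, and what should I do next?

Halving with each doubling of diameter is just what a surface-to-volume ratio does, so this result could arise with ApoE coating every particle equally densely. Your ratio measures coverage only if rhodamine signal is proportional to surface area. That holds for a unilamellar vesicle, but MC3 particles have lipid-filled interiors. If Rhod-DOPE spreads through them, its signal grows with diameter cubed while a uniform ApoE coat grows with diameter squared. The dye could favour the surface, as DSPC tends to, so I can't be sure of its distribution, but nothing in your design establishes it.

Other explanations fit less well. Incubating to a plateau makes slower binding to large particles an unlikely cause, and your corrections deal with background, illumination and crosstalk. Low IgG binding would argue against general stickiness, though it says nothing about the denominator. Agreement across three batches excludes a one-off formulation accident, but geometry would reproduce just as faithfully.

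A real preference for small particles remains possible, since curvature, PEG density and surface composition may all vary with size. Fortunately, scattering gives you diameters independently of either dye, so you can separate these readings with the data you will already have. Uniform coating predicts four times as much ApoE on a particle twice as wide, whereas a true halving of density predicts only twice as much.

I would read the trend as most likely reflecting constant ApoE surface density, and reanalyse before making more particles. Divide each particle's ApoE signal by its area, calculated from the scattering diameter before incubation. Then plot ApoE and pre-incubation rhodamine signals separately against diameter on log axes, which also keeps energy transfer to Alexa 647 out of the lipid measurement. Slopes near two and three, respectively, would confirm the geometric explanation. Pursue size-dependent binding only if the ApoE slope falls clearly below two in each batch.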